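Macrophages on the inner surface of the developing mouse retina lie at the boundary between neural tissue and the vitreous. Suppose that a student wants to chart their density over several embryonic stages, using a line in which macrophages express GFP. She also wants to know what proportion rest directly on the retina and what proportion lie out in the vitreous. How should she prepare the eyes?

The usual choice is to immunostain cryosections on slides, which assumes that cells on a tissue surface stay put during processing. That assumption fails in the E13.5 mouse pallium. There, cryosections undercount ventricular surface macrophages and show some in the lumen or on the glass, while bare tissue stained free-floating has nearly empty patches. The retina may or may not behave this way, so its preparation needs testing.

A sensible candidate is the procedure that keeps pallial density and position near their living state. Adapted to the eye, it runs as follows.

1. Immerse the whole embryo in 4% paraformaldehyde overnight at 4°C.
2. Embed the eye in 1% agarose and cut vibratome slices 500 µm thick.
3. Rest each slice, agarose included, on a coverslip fitted with 1 mm corner pillars. Gently add fresh 1% agarose and place another coverslip on top.
4. Remove the coverslips after the gel has firmed.
5. Map and count the surface cells in several slices by native GFP.
6. Immunostain without removing the gel. Reasonable starting conditions are anti-GFP at 1:1000 and anti-CD206 at 1:300 overnight at 4°C, then secondaries at 1:1000.
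7. Image on a confocal microscope, verify labelling at the depths to be counted, and count the mapped fields again.

A drop between the two counts, or unexplained gaps at the first, calls for another look at dissection, fixation, slicing and embedding. Stable counts show only that staining has spared the cells. An even loss at an earlier step would go unnoticed, and detecting it requires imaging living eyes, which is worth arranging where feasible.

The student should therefore begin with a pilot at one stage, slicing one eye of each embryo in agarose and cryosectioning the other. If the slices hold their cells and the cryosections show fewer or displaced ones, she should build her developmental series on the slices.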